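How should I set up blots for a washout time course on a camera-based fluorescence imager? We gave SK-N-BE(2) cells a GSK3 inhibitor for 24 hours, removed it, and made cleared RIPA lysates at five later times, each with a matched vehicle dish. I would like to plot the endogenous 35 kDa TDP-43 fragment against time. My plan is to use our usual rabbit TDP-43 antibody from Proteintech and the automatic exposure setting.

Settle the primary before touching the camera settings. If yours is 10782-2-AP, start with Abcam ab57105 instead. The rabbit antibody's immunogen covers part of the fragment, but it can still fail to report resting levels while staining full-length protein well. Your curve could look flat even if the fragment begins below half of control and fully recovers. A longer integration collects more background as well, so it may not rescue you.

Use 1:1,000 on PVDF, overnight at 4°C, and remember that you now need a near-infrared secondary against mouse. Automatic exposure will tend to suit the bright 43 kDa band, so keep that frame and add longer manual ones. Read the fragment from a raw frame where it is neither clipped nor contaminated by the upper band.

For every time, plot background-subtracted fragment/loading control and fragment/full-length as fractions of matched vehicle. The curves should agree. Plot full-length/loading control too.

Not every lab finds the same antibody advantage. Pilot both on your imager using vehicle and the earliest washout sample, and keep whichever measures the fragment reliably.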